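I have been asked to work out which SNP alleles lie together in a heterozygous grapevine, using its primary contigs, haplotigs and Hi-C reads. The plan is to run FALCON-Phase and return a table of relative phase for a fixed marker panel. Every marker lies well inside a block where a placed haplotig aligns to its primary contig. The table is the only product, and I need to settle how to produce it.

The key step is to match the run to what I must report, which is the phase of SNPs inside aligned blocks. Default placement keeps those blocks, so it supplies the sequence I need.

I do remember that coords2hp.py trims off ends that do not align, and that heterozygous sequence can be lost with them. If I were delivering a complete diploid reference or searching for haplotype-specific genes, I would compare combined length and k-mers before and after phasing, then keep whole haplotigs if unique sequence had vanished. Here, though, none of my markers falls in those ends. Restoring them would add no rows to the table, so I have no reason to modify the script.

My effort belongs in the ordinary work of mapping and filtering the Hi-C pairs, checking that the blocks have enough informative links, and flagging weakly supported assignments. I will run FALCON-Phase with default placement, read off the two alleles at each marker, and report their relative phase within each primary contig.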